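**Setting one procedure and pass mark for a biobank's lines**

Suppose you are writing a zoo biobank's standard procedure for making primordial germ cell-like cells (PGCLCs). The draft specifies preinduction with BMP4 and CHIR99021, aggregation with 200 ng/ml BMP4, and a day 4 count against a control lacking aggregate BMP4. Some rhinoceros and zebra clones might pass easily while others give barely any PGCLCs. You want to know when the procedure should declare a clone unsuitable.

A low PGCLC percentage after this preinduction can result from the BMP4 added to the aggregates, and omitting it can give efficient induction. The benefit is known from just one northern white rhinoceros iPSC line, so have the procedure choose a dose for each clone. A fixed dose risks failing good material.

Delete the BMP4-free negative control, since those aggregates may be the most productive. Use undifferentiated cells to gate a BLIMP1 reporter and reporter-free cells to gate OCT4. For clones without reporters, sort CD9 and ITGA6 double-positive cells and correct for purity by staining.

Require one preinduced batch to be aggregated at zero, intermediate and 200 ng/ml BMP4. Record day 4 percentage and yield, calculated as positive fraction × live cells per aggregate. Verify identity with SOX17, TFAP2C and OCT4.

Assign zero when it wins and the result repeats, and otherwise assign the winning BMP4 dose. When every arm is poor, review preinduction and WNT inhibition. Apply the pass mark only after these steps, at each clone's assigned dose.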